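It is easy to assume that if a peroxide-destroying enzyme halves honey's power to delay bacteria, the honey's peroxide supplied half that power. Yet the enzyme, catalase, also blunts methylglyoxal, a second antibacterial component, for reasons still unsettled. Proving that the peroxide is gone won't expose this. Confirming that a reagent did its intended job says nothing about its other jobs.

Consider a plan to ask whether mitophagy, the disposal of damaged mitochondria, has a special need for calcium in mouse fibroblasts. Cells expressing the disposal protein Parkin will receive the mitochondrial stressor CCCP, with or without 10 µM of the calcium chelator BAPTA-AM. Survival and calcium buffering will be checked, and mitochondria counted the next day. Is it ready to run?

These controls also verify the intended action while leaving a second contributor unwatched, so its loss could be mistaken for the effect of interest. Where honey has methylglyoxal, cells have general autophagy, the recycling system that digests mitochondria along with much else. Stall it, and mitophagy's own calcium requirement will look too large.

In human RPE1 cells expressing Parkin, the routine 10 µM dose can do exactly that. Half as much still hinders mitochondrial removal without detectably slowing recycling. Fibroblasts may have a different window, so the plan needs a pilot.

Compare solvent with 2.5, 5 and 10 µM, with and without CCCP. Give one well of each pair 200 nM bafilomycin A1 for two hours to halt digestion, then measure the recycling marker LC3-II. Its build-up shows how much traffic was flowing. Run the main experiment at a dose where that build-up stays close to the solvent control's.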